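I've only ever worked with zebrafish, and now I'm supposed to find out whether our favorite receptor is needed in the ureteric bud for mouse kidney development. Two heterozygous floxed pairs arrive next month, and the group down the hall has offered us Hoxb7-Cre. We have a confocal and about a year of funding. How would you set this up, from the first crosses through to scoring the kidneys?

Take the Hoxb7-Cre, which is active throughout the Wolffian duct and ureteric bud, and score embryos. Two generations should give you first mutants in four to six months. Get the animal protocol and genotyping PCRs ready now, and allow for quarantine.

- On arrival, intercross the floxed pairs to get flox/flox females, and rotate one male through Hoxb7-Cre females to get Cre-positive flox/+ males. Gestation is about 19 days, weaning is at three weeks, and mice breed at six to eight weeks.
- Cross those males to flox/flox females. A quarter of embryos will be mutants, with Cre-negative and Cre-positive heterozygous littermates as controls.
- Pair in the evening and check for vaginal plugs early each morning, counting noon that day as E0.5. Plugs don't guarantee pregnancy, so look for a gain of about 2 g by E10.5.

Start at E18.5, since pups without kidneys die soon after birth and get eaten. Photograph the whole urinary tract, recording missing, small or duplex kidneys and dilated ureters, then cut H&E sections. Keep tail tissue for genotyping, including a PCR for the deleted allele.

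Next, examine branching at E12.5 to E13.5. Fix kidneys in 4% PFA for 30 to 60 minutes, stain whole for calbindin or pan-cytokeratin plus Six2, clear, and count tips in confocal stacks. Aim for six to eight embryos per genotype from at least three litters. Score blind, average each embryo's two kidneys, and compare within litters, because stage strongly affects tip number.

If kidneys are missing, look at bud outgrowth at E11.5. If branching is reduced, culture E11.5 kidneys on Transwell filters for two to three days to watch it fail. If they look normal, confirm receptor loss by antibody or an exon-specific probe before believing it, and try flox/null if deletion is incomplete. Even an early, standard driver can leave enough undeleted cells to hide a defect, and a second ureteric bud driver, even a later one, may reveal it. This varies by tissue and allele, so check deletion in your first mutants, while there is time for another cross. Until you have shown near-complete loss, report "no defect detected with Hoxb7-Cre at these stages" and leave open whether the receptor is needed.

Ask your neighbors whether their Cre line also carries GFP, which affects your channel choices, and practice dissections on their spare embryos while you wait.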